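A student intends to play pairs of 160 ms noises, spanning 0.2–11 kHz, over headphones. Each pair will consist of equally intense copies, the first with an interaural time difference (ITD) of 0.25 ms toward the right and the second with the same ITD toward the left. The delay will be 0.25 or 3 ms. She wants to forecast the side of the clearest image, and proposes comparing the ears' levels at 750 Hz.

Question 1. Will her comparison give the correct side at both delays?

Answer. It will succeed only at the shorter one. At frequency f, delay D and ITD magnitude T, the right ear's gain is 2|cos(πf(D+T))| and the left ear's is 2|cos(πf(D−T))|. At 0.25 ms, the left gain is always 2 and the right never exceeds it. Listeners report the left, probably because of this consistency.

At 3 ms, the 750 Hz gains are about 0.39 on the right and 1.96 on the left, but at 600 Hz they are about 1.98 and 0.91. Her answer would depend on her choice of band, so she should examine the full spectrum. Listeners mostly favor the lead here, as they do from about 0.5 to 8 ms.

Question 2. What calculation captures the overlap's pull at 3 ms?

Answer. She should emphasize ITDs that occur while envelopes grow, because unweighted values cluster around zero. She first sums the sounds at each ear and applies 64 gammatone filters across 0.2–1.5 kHz. She extracts Hilbert envelopes and phases, then divides interaural phase differences by 2πf to obtain ITDs.

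Next she standardizes each envelope's derivative by its overlap mean and standard deviation, separately by band and ear. Each resulting z becomes a weight, 1/(1+exp(−z)), and the two ears' weights are multiplied. Finally, she averages weighted ITD histograms from the overlap across bands and 100 noise tokens. Their shift and skew predict the direction of the pull, without specifying an angle.

Question 3. How can she separate that pull from onsets and offsets, and what should she forecast?

Answer. She should also present independent noises with the same timing, letting listeners report two images and identify the clearer. Identical-noise responses minus independent-noise responses estimate the overlap's share, on the assumption that contributions add. For her identical pairs, she should forecast left at 0.25 ms and mostly right at 3 ms.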